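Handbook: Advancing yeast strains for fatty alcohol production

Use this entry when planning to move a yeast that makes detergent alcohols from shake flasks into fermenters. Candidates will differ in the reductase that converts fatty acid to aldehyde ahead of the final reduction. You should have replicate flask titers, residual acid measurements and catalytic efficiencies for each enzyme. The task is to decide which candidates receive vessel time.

1. Ferment one slow variant in duplicate batches beside wild type and weaker-promoter wild type. In bacterial pentanediol production, a slow reductase with ordinary flask results wins in batch, and yeast might behave similarly.
2. Choose that variant for maintaining flask titer, because acid left in flasks need not persist in fermenters.
3. Follow alcohol, acid, biomass and trapped aldehyde, since endpoints miss temporary buildup.
4. If both low-activity strains win, try a range of activities. If neither wins, advance the faster enzyme and inspect the final reduction.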